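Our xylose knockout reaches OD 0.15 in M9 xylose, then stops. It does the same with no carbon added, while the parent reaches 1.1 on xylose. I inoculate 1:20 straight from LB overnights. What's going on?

Your knockout is almost certainly fine and is growing on LB carried over with the inoculum. The no-carbon control reaches the same OD, so xylose is adding nothing, while the parent shows that the medium works.

A 1:20 dilution of an overnight at OD 2 to 3 already starts at 0.10 to 0.15, so much or all of your reading may simply be the cells you added. Leftover nutrients in the 5% spent LB, plus the cells' own reserves, can supply the rest. A reading straight after inoculation will show whether there is any real growth.

For a clean result next time:

- Pellet the overnight, wash twice in M9 salts without carbon, and inoculate at OD 0.01 to 0.02.
- Better still, preculture in M9 with 0.2 to 0.4% glycerol before washing, which adapts the cells to minimal medium.
- Run both strains on 0.4% xylose, 0.4% glucose and no carbon. Glucose confirms that the knockout can grow in M9 at all.
- Blank against fresh medium and read at 0, 24 and 48 hours.

The knockout should stay level with its no-carbon control and grow like the parent on glucose. If it does, you can call it xylose negative and move on.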